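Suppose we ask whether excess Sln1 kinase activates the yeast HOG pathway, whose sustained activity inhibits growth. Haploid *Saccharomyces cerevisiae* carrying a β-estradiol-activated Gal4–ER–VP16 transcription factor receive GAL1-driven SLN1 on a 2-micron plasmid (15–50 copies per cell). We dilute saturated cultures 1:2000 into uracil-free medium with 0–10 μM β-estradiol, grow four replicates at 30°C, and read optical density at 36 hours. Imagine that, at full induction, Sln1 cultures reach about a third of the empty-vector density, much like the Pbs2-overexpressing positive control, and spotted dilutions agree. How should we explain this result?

Let's start with what optical density measures: how much cell material has accumulated by 36 hours. Sustained HOG activity lowers it, but so does anything else that slows growth. Spotted dilutions confirm the growth defect without identifying its cause, and Pbs2 shows only that HOG activation can produce such a defect.

Now we draw the relay. Sln1 passes phosphate through Ypd1 to Ssk1, and phosphorylated Ssk1 is inactive. Sln1 kinase activity therefore holds HOG off, so the simplest prediction for extra Sln1 is stronger repression. An excess could disrupt the relay, perhaps by sequestering Ypd1 or forming inactive complexes, but that needs its own evidence.

What else could slow these cells? The induced VP16 activator can impair growth, but the empty-vector comparison at the same estradiol dose largely covers that. It does not cover making a large membrane protein from 15 to 50 strongly induced gene copies, which can burden membrane insertion and trafficking. Excess Sln1 could also overdrive its other target, Skn7. How big would these effects need to be? A 1:2000 dilution allows about eleven doublings, and a threefold deficit is about 1.6 doublings. Roughly 15 percent slower growth would suffice, or somewhat more if the control plateaued early. That is well within reach of such overexpression, so we could see this same result with Hog1 never activated.

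We can therefore say that heavy Sln1 overexpression inhibits growth, but we cannot attribute that to HOG activation, and toxicity outside the pathway is likely to contribute. To separate the causes, we repeat the induction in hog1Δ and ssk1Δ strains, each against its own empty vector, and measure Hog1 phosphorylation or an STL1 reporter. Deleting HOG1 should relieve the Pbs2 defect. Any Sln1 defect that persists is HOG-independent, whereas rescue together with increased Hog1 phosphorylation would show a real HOG contribution.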